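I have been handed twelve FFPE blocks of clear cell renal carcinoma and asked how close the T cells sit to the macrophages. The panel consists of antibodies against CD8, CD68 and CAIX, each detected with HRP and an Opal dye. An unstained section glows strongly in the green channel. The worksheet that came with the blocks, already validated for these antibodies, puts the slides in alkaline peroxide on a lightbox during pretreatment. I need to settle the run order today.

The usual approach is to bleach during pretreatment, before any dye is present, and its flaw is that alkali probably degrades RNA. In RNAscope, bleaching before hybridization impairs staining, so I would expect missed transcripts and falsely negative cells. For that assay I would hold the bleach until the probes and AMP1–3 were on, then do it before the first HRP reagent and fluorophore.

Does anything in this job depend on intact RNA? CD8, CD68 and CAIX are all being detected as proteins. The tissue and the Opal dyes look just like an RNAscope run, but I have no probes to hybridize and no transcripts to count. A bleach could affect an epitope, but the worksheet has already been validated with these antibodies.

I will therefore follow it as written. I will bleach during pretreatment, rinse thoroughly so that no residue impairs the HRP, and run the three antibody and Opal rounds with our normal controls. Then I can counterstain, image and measure the distances between cells.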